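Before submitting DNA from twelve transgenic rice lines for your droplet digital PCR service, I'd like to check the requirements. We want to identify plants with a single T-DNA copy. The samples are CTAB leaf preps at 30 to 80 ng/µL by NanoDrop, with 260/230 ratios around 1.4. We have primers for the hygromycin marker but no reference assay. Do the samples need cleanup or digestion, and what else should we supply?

I'd clean them up and plan on digestion. A 260/230 of 1.4 suggests polysaccharide or reagent carryover, which ddPCR often tolerates but which can impair digestion and droplet separation. Use a column or beads, then quantify by Qubit, since NanoDrop often overestimates CTAB preps. Aim for about 25 µL at 10 to 20 ng/µL in low-EDTA TE. Rice has a small genome, so 10 to 20 ng per reaction is plenty. If DNA is scarce, testing two samples at two dilutions will show whether you can skip cleanup.

Digestion matters because tandem T-DNAs otherwise share a droplet and count as one. The enzyme must cut within the T-DNA but outside both amplicons. Before shipping, confirm who will digest, the minimum volume and whether a reference assay is available.

For the reference, use a published assay for a single-copy rice gene such as SPS or PLD. Your hygromycin primers should give a 60 to 150 bp product. A FAM and HEX probe duplex is best, although EvaGreen works with primers alone. Supply the primer sequences, T-DNA map, cultivar, generation, untransformed DNA and ideally a known single-copy line.

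A single-copy T0 gives a marker to reference ratio of about 0.5. In T1 plants, 1.0 could mean one homozygous insertion or two hemizygous copies, so sample plants individually and check segregation.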